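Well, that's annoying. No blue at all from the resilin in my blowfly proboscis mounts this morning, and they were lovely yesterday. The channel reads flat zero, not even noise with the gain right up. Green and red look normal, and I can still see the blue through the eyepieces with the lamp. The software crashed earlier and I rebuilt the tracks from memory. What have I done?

You've most likely left the blue detector switched off or unassigned when you rebuilt the tracks. A live detector at full gain should show some noise, and the blue through the eyepieces means your mounts are fine.

The quickest fix is to open one of yesterday's raw image files and use Reuse or Apply Settings, which should restore the whole configuration. Otherwise, check that the blue track and its detector are both ticked and assigned to a displayed channel.

Next, check the offset, since a strongly negative value clips everything to zero. Reset it, then use the range indicator to set the background just above black. Look at the histogram too, because counts under a black image mean only the display is wrong.

If noise returns but the resilin doesn't, check that the 405 nm laser is on, its beam splitter is selected, and detection covers about 420 to 480 nm. Check these first if your detector counts photons, as those can read almost zero in the dark.

If yesterday's settings still give nothing, restart both hardware and software, since the crash may have left the detector shut down. Failing that, send blue to the working green detector in a separate track and report the fault. Once it's back, save the configuration under its own name.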